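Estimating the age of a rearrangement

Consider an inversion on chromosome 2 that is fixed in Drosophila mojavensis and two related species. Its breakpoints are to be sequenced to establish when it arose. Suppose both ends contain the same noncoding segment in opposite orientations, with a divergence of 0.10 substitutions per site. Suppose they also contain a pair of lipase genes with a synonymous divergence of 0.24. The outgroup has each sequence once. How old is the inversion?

Inverted copies reach breakpoints by two routes. Staggered breaks duplicate a segment as the inversion forms, and on this chromosome such segments give dates consistent with the phylogeny. Alternatively, a gene duplicates after the outgroup diverges, and an inversion later breaks between the copies. Their divergence then overstates the inversion's age, an effect whose evidence is limited to synonymous divergence in one gene pair. Both routes leave one copy in the outgroup, and one inversion can carry both kinds.

Begin, therefore, with a dated species tree. If the three carriers share an ancestor 3 million years ago and separated from the closest noncarrier 6 million years ago, those dates bracket the inversion.

Then date each pair separately as T = K/(2r), where K is divergence and r is 0.0111 substitutions per site per million years. The noncoding segment gives 4.5 million years. The lipases, once a gene family tree confirms them as co-orthologs of the outgroup gene, give 10.8 million.

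Report 3 to 6 million years for the inversion, with 4.5 million as the working estimate, and assign 10.8 million to the lipase duplication.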